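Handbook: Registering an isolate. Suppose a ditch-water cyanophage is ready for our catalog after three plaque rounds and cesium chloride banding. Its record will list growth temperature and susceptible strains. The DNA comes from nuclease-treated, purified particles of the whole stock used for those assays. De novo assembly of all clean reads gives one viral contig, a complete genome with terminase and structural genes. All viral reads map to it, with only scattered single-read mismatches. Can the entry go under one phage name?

Register it as one phage and list the measured traits under that name.

1. Record the sequence evidence alongside the purification history. Picking, banding and uniform micrographs can leave two dissimilar genomes together, as is known from one cyanophage stock. That concern applies when those steps are the only evidence, or when someone keeps the best contig and ignores the rest. Here all the reads were assembled and only one genome emerged.

2. File the mapping summary. A scarce second phage could leave unmapped viral reads, and a close relative could produce consistently mixed bases. Neither is present, and scattered mismatches in single reads are ordinary sequencing noise.

3. Enter the stock's lot number and the sequencing depth. The conclusion covers the sequenced preparation within its detection limit, and that preparation is the one used in the assays.

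4. Skip genome-specific PCR on plaques and uninfected host. Those tests follow up a second genome, and you have none to follow up. Assign the name and complete the entry.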